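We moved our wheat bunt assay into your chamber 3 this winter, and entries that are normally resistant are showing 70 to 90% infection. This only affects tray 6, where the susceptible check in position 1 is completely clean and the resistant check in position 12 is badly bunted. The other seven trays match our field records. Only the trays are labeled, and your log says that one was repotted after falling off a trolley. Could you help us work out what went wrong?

Most likely tray 6 was turned end for end, or its plants were put back in reverse order, when it was repotted after the fall. That would swap positions 1 and 12, explaining both checks, and put susceptible entries where you expect resistant ones. A chamber fault or a change in the inoculum wouldn't produce a clean susceptible check alongside seven normal trays.

The quickest test is to read your existing scores backwards against the sowing plan, swapping 1 with 12, 2 with 11 and so on. If the tray has several rows, rotate the plan by 180 degrees. Then compare the result with your field records.

- If everything fits, the tray was reversed. Confirm this from awns, height and chaff colour, or with a few markers against your source seed, then reassign the scores with a note and keep the originals.
- If only some positions fit, the plants were probably shuffled during repotting. Keep only scores from plants you can identify independently, since matching them by bunt score alone would be circular.
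- If the plants prove to be in their planned positions, check the seed packets and sowing and inoculation records for a mix-up before the fall.

Please keep the tray as it stands, photograph it with its label visible, and tag each plant before anything is moved. Save a leaf or a piece of healthy tissue from each for DNA. Bunt can shorten plants and alter the heads, so compare healthy tillers where possible. We can ask whoever repotted it how the plants went back, and whether the label was reattached.

If identities remain uncertain, treat tray 6 as missing and rerun its entries with both checks. The other seven trays can stand. For the next run, label every pot, mark position 1 on the tray itself, and place the checks asymmetrically, for example at 1 and 5, so that a reversal can't simply exchange them.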